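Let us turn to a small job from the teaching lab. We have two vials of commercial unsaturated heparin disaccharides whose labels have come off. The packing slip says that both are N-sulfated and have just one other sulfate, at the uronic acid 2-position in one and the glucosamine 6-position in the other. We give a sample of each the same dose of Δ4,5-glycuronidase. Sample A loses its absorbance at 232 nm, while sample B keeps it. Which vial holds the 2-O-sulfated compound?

It is vial B, just as you would expect. The enzyme removes the unsaturated uronic acid responsible for that absorbance, and a 2-O-sulfate blocks the reaction.

Now, when would I distrust that reasoning? I would distrust it with 3-O-sulfated tetrasaccharides from a heparinase digest. Those often survive glycuronidase even when the terminal 2-position is free. For them, you assign the position with Δ4,5 2-O-sulfatase and check the untagged compound for an absorbance maximum about 2 nm lower.

But look at the packing slip. These are ordinary disaccharides, and neither has a 3-O-sulfate. The one with a free 2-OH is a good substrate, with exactly the 6-O-sulfated neighbor that the enzyme prefers. We have only two candidates, and we have just watched one of them react, so there is no unexplained resistance to investigate.

We therefore need no second enzyme and no careful comparison of spectra. Label A as the 6-O-sulfated disaccharide and B as the 2-O-sulfated one, write the test in the notebook, and return both vials to the freezer.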